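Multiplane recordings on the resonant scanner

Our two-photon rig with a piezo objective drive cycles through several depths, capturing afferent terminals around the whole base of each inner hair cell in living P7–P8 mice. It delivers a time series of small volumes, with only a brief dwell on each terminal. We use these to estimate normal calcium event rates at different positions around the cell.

1. **Book Snap25-GCaMP6s pups, or NeuroD1-Cre pups carrying Cre-dependent GCaMP6f.** A fast scanner invites a fast sensor, but neonatal AAV9-syn-jGCaMP8f can yield an order of magnitude fewer detections. Scant expression probably hides the small events, and dividing imaging time among planes leaves even fewer photons per terminal.
2. **Keep the cochlear duct sealed and record for five minutes or longer.** Rupture alters the activity, and short recordings miss infrequent events.
3. **Use few enough planes to resolve a 200 ms peak.** Accepted ΔF/F0 peaks must outlast that at half maximum and exceed twice the trace's standard deviation. Divide their number by elapsed time.
4. **Compare rates with baseline brightness and noise at every depth.** Otherwise, a dim plane could pass for a quiet region. Dividing by the number of labelled terminals cannot repair this.
5. **Validate any viral label against transgenic animals on this rig.** The role of expression is inferred, and other vectors may do better. Until then, regard viral rates as lower bounds, useful only for large differences between identically injected groups.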